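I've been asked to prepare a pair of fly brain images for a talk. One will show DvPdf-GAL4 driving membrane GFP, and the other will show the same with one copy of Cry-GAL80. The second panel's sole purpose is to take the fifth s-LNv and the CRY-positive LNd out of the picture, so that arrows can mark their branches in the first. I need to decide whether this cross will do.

I would worry if this panel had to show only CRY-negative cells, because the PDF-positive s-LNvs stay green with this driver and a single Cry-GAL80 copy. But I only need the fifth s-LNv and the CRY-positive LNd to disappear, and both do lose GFP in this genotype, along with their branches. Whatever keeps the PDF cells labeled has no bearing on that job, so another repressor would add nothing. I'll set up the cross as requested, take both images at the same settings, and put arrows on the branches that drop out.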